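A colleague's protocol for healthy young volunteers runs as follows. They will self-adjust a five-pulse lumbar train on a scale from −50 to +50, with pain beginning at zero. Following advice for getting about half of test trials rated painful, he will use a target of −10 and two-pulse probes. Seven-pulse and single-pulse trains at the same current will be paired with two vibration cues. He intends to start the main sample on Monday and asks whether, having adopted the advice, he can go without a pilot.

The lower target also weakens the seven-pulse train, because all the trains share one current. Seven pulses are only mildly painful on average with a −5 target, so at −10 the conditioning stimulus might no longer hurt.

His aim is sensible, since a −5 target with three-pulse probes yields roughly three quarters painful reports at test. However, two pulses and −10 are each only a first thing to try. Together they could leave the rate too high or push it too low, so he needs the pilot.

He should run the complete task on a few volunteers, with the computer delivering probes among both kinds of conditioning trial. He should count the proportion of probes called painful, averaged across cues, and repeat this after every recalibration, as self-set currents roughly double over a session. He should also confirm that seven pulses hurt.

If either check fails, he should adjust and pilot again. Monday should go to the pilot, and the main sample should start once probes stay near 50% and the conditioning train is painful.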